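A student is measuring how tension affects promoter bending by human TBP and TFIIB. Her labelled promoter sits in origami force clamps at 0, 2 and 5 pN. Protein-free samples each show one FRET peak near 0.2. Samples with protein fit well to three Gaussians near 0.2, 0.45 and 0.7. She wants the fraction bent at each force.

Question 1: Does the middle peak demonstrate partial bending?

Answer: No. It could be background requiring both protein and origami, which protein-free samples cannot expose.

Question 2: What should she measure next?

Answer: She should measure the same labelled promoter with both proteins but without origami, under matched conditions.

Question 3: How does that guide her fit?

Answer: If the peak disappears there but persists on origami across forces, sequences and proteins, she fixes its area and calculates f = A_bent/(A_bent + A_unbent). Otherwise, she leaves it free and investigates.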